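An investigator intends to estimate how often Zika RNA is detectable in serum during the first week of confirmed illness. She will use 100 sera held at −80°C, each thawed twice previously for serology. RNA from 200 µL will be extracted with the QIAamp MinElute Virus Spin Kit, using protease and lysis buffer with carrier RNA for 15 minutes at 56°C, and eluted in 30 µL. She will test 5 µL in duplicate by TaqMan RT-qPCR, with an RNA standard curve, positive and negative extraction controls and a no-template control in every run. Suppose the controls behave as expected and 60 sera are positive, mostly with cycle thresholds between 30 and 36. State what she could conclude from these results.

Let's work out what reaches each well. We concentrate 200 µL into 30 µL and test 5 µL, equivalent to about 33 µL of serum before extraction losses. Cycle thresholds of 30 to 36 fit the modest viraemia typical of Zika, and clean negative controls argue against contamination.

Could the earlier thaws have cost us positives? The run controls cannot tell us, since they do not share that history. However, the RNA is largely protected inside virions, storage was at −80°C, and a short TaqMan target survives some fragmentation. We would expect two ordinary thaws to cost roughly a fraction of a cycle. Even losing half the RNA adds only one cycle, leaving most of these positives detectable. To change the estimate substantially, we would need much greater damage or many sera sitting just at the detection limit. A few borderline misses are more plausible.

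So she can conclude that Zika RNA was detectable by this assay in 60% of these first-week sera, with a 95% confidence interval of about 50–69%, assuming one serum per patient. She should report the detection limit, sampling days, storage history and how cases were confirmed. The 40 negatives remain confirmed cases, so a negative serum PCR in the first week does not exclude Zika.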